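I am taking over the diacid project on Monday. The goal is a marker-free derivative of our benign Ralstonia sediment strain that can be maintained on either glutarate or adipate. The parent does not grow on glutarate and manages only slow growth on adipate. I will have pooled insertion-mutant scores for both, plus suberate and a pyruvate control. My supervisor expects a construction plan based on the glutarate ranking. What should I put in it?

I can't promise that the glutarate winner will be our strain. With most of the pool unable to grow, a huge relative score can belong to a poor grower. So I'll begin with its in-frame deletion and replicate curves beside wild type.

I'll also retain every regulator positive on glutarate that exceeds fitness 1 and t-score 4 on at least one diacid. If the first deletion grows poorly, my preferred partner will score strongly on adipate but not pyruvate, with catabolic neighbors or homologs that support the choice. No growth from that deletion alone won't put me off. In one Ralstonia strain, just such a weak glutarate hit turns the barely growing top deletion into a robust grower. Whether mine follows suit needs testing.

I'll compare lag, rate and final density for wild type, both singles and the double on both required substrates. Adipate matters because the known top deletion worsens growth there despite scoring neutrally. If a single serves on both diacids, I'll keep it. Otherwise neither gene leaves my list until I've tested the double.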